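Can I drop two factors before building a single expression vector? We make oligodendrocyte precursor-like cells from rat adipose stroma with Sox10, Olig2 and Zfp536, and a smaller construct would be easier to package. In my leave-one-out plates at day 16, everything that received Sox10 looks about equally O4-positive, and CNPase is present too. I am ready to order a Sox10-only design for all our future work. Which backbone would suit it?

Postpone the order, because those stains cannot show that any factor is dispensable. Sox10 on its own yields proliferating O4-positive cells that have not fully converted, and CNPase, O1, MBP and MOG are there before transduction. Conversion takes at least three to four weeks, so rescore at four and six. Count compact, branched cells expressing myelin-associated glycoprotein (MAG), an unusually early marker here that untreated cells lack, and divide by intact nuclei. Remove a factor only if that fraction holds up. Only one laboratory's evidence backs this, so include vector-only and Sox10-only controls.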